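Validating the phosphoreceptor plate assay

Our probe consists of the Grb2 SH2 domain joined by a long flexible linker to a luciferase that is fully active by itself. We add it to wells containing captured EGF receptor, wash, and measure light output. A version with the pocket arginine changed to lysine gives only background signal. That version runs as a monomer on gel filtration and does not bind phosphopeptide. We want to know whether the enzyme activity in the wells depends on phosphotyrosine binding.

Activity lost after a pocket mutation reflects lost binding only if the mutation spares everything else that the activity needs. In kinases such as Fes, the SH2 domain activates the catalytic domain by touching it, and a folded pocket mutant can have an altered contact surface. Such proteins call for comparing ligand-free wild-type and mutant HSQC spectra.

Our luciferase works alone and is only tethered to the SH2 domain. There is no activating contact to damage, so the ordinary controls suffice and NMR is unnecessary.

1. File the gel filtration and peptide results with the batch record, because they argue against aggregation and confirm the intended defect.
2. Add equal amounts of both probes and wash identically, because retained signal depends on input and washing.
3. Subtract readings from receptor-free wells, because some probe sticks to plastic.
4. Include phosphatase-treated receptor, because this shows how much signal requires phosphorylation.
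5. Report the difference between the probes as phosphotyrosine-dependent binding, because the mutation affects how much enzyme stays in the well.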